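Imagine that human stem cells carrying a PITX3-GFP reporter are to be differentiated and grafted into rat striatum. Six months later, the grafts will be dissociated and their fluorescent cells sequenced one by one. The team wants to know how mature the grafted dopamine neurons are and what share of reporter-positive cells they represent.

To enter this dataset, a cell must express the reporter and withstand isolation.

The first condition does not ensure dopamine identity, since grafts contain PITX3-positive, TH-low cells. Averaging everything could distort maturity scores.

The second need not preserve proportions. In adult Pitx3-eGFP mice, transporter-low cells can form over half of sequenced cells, about half of them lacking dopamine markers, but only an estimated tenth in tissue. Whether grafts show that gap needs checking.

So score maturity in TH-expressing clusters only, and calculate the share in stained graft sections as TH/GFP double-positive cells divided by all GFP-positive cells.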